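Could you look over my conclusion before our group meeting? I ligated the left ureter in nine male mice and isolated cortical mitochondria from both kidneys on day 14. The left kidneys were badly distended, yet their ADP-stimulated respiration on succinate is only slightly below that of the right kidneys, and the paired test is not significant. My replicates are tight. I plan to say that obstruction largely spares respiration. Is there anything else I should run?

Yes, run a new cohort with concurrent sham-operated mice. By day 14, the opposite kidney can itself lose roughly half its succinate respiration, so your two sides may agree because both are impaired. Process sham, contralateral and obstructed kidneys together at equal protein. Estimate each side against sham, plus the paired difference, with confidence intervals. Obstructed minus sham is the effect you want, and contralateral minus sham checks that rough figure, which rests on limited evidence. Meanwhile, tell your group that you detected no difference between sides and cannot exclude bilateral injury.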